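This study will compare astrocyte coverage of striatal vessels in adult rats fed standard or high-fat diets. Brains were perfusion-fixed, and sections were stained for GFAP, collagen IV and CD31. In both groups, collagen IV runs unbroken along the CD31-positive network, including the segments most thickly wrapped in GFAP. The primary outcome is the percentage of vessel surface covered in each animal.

The usual first choice is a collagen IV mask, and we will use it. Such masks underestimate coverage when GFAP-rich segments fail to stain for collagen, as can happen in fixed rat brain. Here, CD31 independently shows that those segments are included under both diets, so no replacement label is needed. We will reconstruct the collagen surface, set one contact distance from clearly apposed processes, and calculate the percentage of surface within that distance of GFAP. The diet comparison will treat each rat as one observation.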